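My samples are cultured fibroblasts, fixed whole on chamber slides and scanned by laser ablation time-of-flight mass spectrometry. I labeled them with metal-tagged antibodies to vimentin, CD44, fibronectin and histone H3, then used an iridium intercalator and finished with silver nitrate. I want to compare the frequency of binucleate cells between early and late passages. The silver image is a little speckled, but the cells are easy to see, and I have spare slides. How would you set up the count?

Most people would discard the speckled channel and count nuclei from iridium. However, silver nitrate can precipitate with the intercalator, even at 10 µM, so those specks may contain iridium too. One lying beside a true nucleus could make the cell appear binucleate.

Start by superimposing silver, iridium and H3. Objects bright in both metals but lacking H3 are probably flakes. A positive Pearson correlation between per-cell silver and iridium means is another reason to examine the images. How badly whole cultured cells are affected is unknown, so this inspection matters.

For the actual count, stain your spare slides and skip silver entirely. Follow the antibodies with two washes in Tris-buffered saline, intercalator for ten minutes, buffer for five, a dip in doubly distilled water and a night drying at room temperature.

Recover cell shapes from whichever of vimentin, CD44 and fibronectin stain well. From each, subtract its 0.5th percentile and divide by the gap between that and its 99.5th. Clip to the interval from zero to one, average, and segment alongside iridium, confirming second nuclei with H3.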